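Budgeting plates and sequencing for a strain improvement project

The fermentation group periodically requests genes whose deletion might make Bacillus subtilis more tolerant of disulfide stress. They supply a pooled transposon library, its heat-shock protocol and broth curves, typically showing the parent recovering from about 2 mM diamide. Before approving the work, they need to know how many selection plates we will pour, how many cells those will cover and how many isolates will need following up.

1. Establish the agar dose before quoting, because every estimate depends on it. The broth dose may be tenfold too high for colony formation. Cultures probably exhaust diamide together, whereas agar keeps feeding it to single cells.
2. Test 0, 50, 100, 200, 300 and 400 µM with the project's pretreatment, antibiotic and inoculum. Close spacing matters: where 200 µM works, 100 can permit satellites and 400 can prevent all growth. Use fresh plates, since heat and light degrade diamide.
3. Adopt the dose giving distinct, satellite-free colonies at 40 hours. Longer incubations risk spontaneous mutants.
4. Divide the number of candidates wanted by the pilot's colonies per plate to get the plate order, since yields vary between projects.
5. Report cells screened as antibiotic-only CFU/mL × mL per plate × number of plates. Siblings make this a ceiling on independent insertions.
6. Budget broth retests for all picks and sequencing for a minority, because most resemble the parent.
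7. Allow for clean deletions tested at several doses, as some hits will fail. Production benefits need separate testing.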